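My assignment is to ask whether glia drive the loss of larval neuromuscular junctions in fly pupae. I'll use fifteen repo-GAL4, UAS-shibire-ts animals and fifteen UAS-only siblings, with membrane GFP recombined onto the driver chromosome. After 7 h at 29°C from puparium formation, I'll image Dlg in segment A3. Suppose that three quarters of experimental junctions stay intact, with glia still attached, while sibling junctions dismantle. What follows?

One group alone receives a chromosome from a long-kept stock, which I'm treating as a neutral delivery device. Stocks can have activities of their own, and these get booked to whatever the experimenter thinks is happening. Hamster cells used as receptor-free controls can take up particles aimed at a human receptor, probably through their native version, and the signal gets called nonspecific.

If my driver chromosome hinders dismantling, the sibling comparison will add that to any shibire effect, and I'll overstate what blocking glia does.

It is a known hazard here, though unexplained. Without shibire, repo-GAL4 stocks, even with GFP, can leave half to 70% of junctions intact while UAS-only animals dismantle almost normally. Glial processes linger at those junctions too. My imagined result might therefore owe nothing to shibire.

I'll cross this exact GFP recombinant to the background strain in the first batch, and score its offspring alongside the rest. Only arrest beyond the higher control will count, and a high baseline will send me to backcrossing or another driver.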